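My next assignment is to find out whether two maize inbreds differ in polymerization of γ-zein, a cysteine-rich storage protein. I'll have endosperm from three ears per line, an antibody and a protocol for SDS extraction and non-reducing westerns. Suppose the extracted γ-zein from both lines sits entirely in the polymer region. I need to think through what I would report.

I couldn't report "no difference" from that. Both polymer fractions would be pinned at one, and cysteine-rich proteins can carry differences that only show once some disulfides are broken. I don't know that γ-zein does, so I'll test it.

I'll extract half of each sample with N-ethylmaleimide and half without, using no reductant. After clearing the excess blocker, which would use up β-mercaptoethanol, I'll blot both halves at 0 and 4% final β-mercaptoethanol. If blocking yields more monomer, it stays in the protocol. If it gives a mixture without any reduction, I can simply compare those lanes.

Failing that, I need a dose that shows monomer and polymer together. From 4%, I'll step down if the polymer disappears and up if it's all I see. Above all, both inbreds must get the same dose, time and temperature, with γ-zein level, protein concentration and loading matched.

I'll space the unreduced lanes away from the rest and transfer the wells too. For each ear I'll calculate polymer/(monomer + dimer + polymer), then compare the lines on polymer remaining after that treatment.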